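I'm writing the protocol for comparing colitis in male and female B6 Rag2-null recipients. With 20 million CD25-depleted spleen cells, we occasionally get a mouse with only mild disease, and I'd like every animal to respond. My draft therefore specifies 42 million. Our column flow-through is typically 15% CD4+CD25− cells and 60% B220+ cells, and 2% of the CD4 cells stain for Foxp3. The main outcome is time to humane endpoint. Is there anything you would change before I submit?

Stay at 20 million, because at 42 million most of your mice may never become ill. Multiplying dose by fraction shows that you would go from 3 million to 6.3 million conventional CD4 cells. At around 6 million, the graft can regenerate enough regulatory T cells to protect the colon, provided it also contains B cells and CD25−Foxp3+ cells. Ten million B cells and about 1% Foxp3+ cells among CD4s suffice, and you exceed both. Keeping the proportions constant does not guard against this.

Write the dose as 3 million viable CD4+CD25− cells, and stain every batch for CD4, CD25, Foxp3 and B220. For a heavier T cell load, specify B cell depletion or CD4 purification.

Add a small pilot comparing any revised inoculum with the current one in both sexes, as these thresholds have little evidence behind them and may differ in your colony. Include blood Foxp3 staining at two and four weeks. Also add fixed histology at four weeks, since survival and weight alone cannot tell you whether a colon is normal.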